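## A collagen promoter can hide hypodermal rescue

In *C. elegans* sma-3 mutants, a sma-3 minigene driven by the rol-6 collagen promoter on an extrachromosomal array can fail to restore body length, even though that promoter works in the hypodermis. The same construct improves rescue when co-injected with pharyngeal constructs. Testing it only on its own could therefore make you wrongly exclude the hypodermis.

Collagen promoters cycle with molts and may supply too little SMA-3 when growth requires it, but this explanation isn't established. Particular constructs or arrays may simply express too little overall, and sharing an array might raise their expression.

## Use elt-3 and combine drivers

1. Start with elt-3p::gfp::sma-3 (pCS223), injecting rescue constructs at 5–50 ng/μL. Expect partial rescue, with animals about a fifth longer than their non-transgenic siblings, though some labs get more. Its cassette also differs from the rol-6 minigene, so the advantage may not come from the promoter.
2. Include native-promoter sma-3 to show how much rescue is attainable.
3. If rol-6p::sma-3 fails alone, co-inject it with myo-2p::sma-3 and marg-1p::sma-3, and compare against that pharyngeal pair alone. The three together rescue better and match the native promoter for body length in e491. Injecting more rol-6 construct alone does not help.
4. Measure transgenic animals and their siblings 96 and 120 hours after egg laying at 20°C. The second measurement allows for the mutants' slower development.

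## Check your own constructs

Results differ between labs, so check this in yours. Drive one cassette from your collagen promoter, elt-3 and the native promoter in a null mutant, matching dose and marker. Compare several healthy lines with their siblings at 120 hours. If the collagen promoter rescues, keep it. If elt-3 rescues and it doesn't, switch. If both fail, try the pharyngeal combination. If the native construct also fails, fix the cassette or array first. This shows which driver works, but not why.

## How far this reaches

This advice rests on sma-3 expressed from multicopy arrays. The rol-6 failure and the benefit of combining drivers hold in both e491 and wk30, while elt-3 rescue is known in wk30. Whether the pattern extends to other Smads or single-copy insertions isn't established. Hypodermal expression of other pathway genes, such as sma-6, can rescue their mutants completely.

The dpy-7 collagen promoter can rescue sma-3 mutants in some hands. It also reliably drives rescue of dpy-7 collagen mutants, where the rol-6 promoter works in most animals.

Keep any collagen-promoter construct that already rescues in several healthy lines. Otherwise, start with the elt-3 construct, and test combined drivers before excluding the hypodermis.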